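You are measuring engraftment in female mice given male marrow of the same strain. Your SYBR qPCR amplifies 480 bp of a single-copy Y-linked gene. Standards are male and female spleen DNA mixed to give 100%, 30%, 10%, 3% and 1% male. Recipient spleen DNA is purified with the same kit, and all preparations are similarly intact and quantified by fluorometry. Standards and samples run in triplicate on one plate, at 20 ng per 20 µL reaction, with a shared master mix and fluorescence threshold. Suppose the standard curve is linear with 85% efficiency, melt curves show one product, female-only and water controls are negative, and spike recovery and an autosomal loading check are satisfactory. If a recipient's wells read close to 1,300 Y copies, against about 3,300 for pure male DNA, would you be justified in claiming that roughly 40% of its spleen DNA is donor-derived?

A diploid mouse cell holds about 6 pg of DNA, so 20 ng represents roughly 3,300 cells, each with one copy of the target if male. The pure male figure therefore makes sense, and 1,300 divided by 3,300 is 39%. That lies between my 30% and 100% standards, at a copy number high enough for random sampling of molecules to contribute only a few percent of relative error.

The 480 bp amplicon is long for qPCR, and 85% efficiency is less than ideal. Would either bias the ratio? Assuming perfect doubling would, but I am reading from a measured curve that already incorporates the efficiency. A long target is also more vulnerable to breakage, so a degraded recipient sample could under-read against intact standards, even while a shorter loading amplicon behaved normally. Here, though, both come from spleen, through the same kit, and are similarly intact. Whatever fraction of targets is unamplifiable should be about the same in each and cancel.

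SYBR fluorescence depends on product length, but standards and samples make the same product and share a plate, master mix and threshold. The single melt peak and negative female and water wells argue against nonspecific signal or contamination. Spike recovery makes inhibition unlikely, and fluorometry together with the autosomal check covers unequal loading. Since the standards are diluted in female DNA, they also reproduce the background in which the recipient's Y copies sit. I can find no meaningful difference between standards and sample other than the male fraction itself.

What remains is ordinary imprecision. At this efficiency, an error of 0.2 cycles changes the estimate by about 13%, which would span roughly 35% to 45%. The word "roughly" allows for that. Spleen includes host stroma, and its blood lineages may engraft unequally, but my claim concerns only total spleen DNA.

I am confident in reporting that roughly 40% of this recipient's spleen DNA is donor-derived, and I would do so without altering or repeating the assay.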